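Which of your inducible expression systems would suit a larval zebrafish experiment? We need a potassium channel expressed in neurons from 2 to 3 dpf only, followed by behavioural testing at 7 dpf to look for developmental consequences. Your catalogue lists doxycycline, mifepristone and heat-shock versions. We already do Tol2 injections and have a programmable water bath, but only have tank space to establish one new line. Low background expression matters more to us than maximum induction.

The heat-shock version is the most practical fit for your equipment and short window, but only if expression outside neurons is acceptable, because a standard hsp70l promoter acts throughout the body. Since you need neuronal expression and low background, I'd choose doxycycline, with a neuronal promoter such as elavl3 driving the Tet-On activator and a fluorescently tagged channel under the response element. Confirm that both cassettes can go in one Tol2 construct, so you need only one line.

Start by testing 5, 10 and 20 µg/ml doxycycline from 48 to 72 hpf, protected from light, then wash three times. Expression takes several hours to build, so you may need to dose earlier. Leak depends strongly on insertion site, so screen offspring from several founders and keep the one with the lowest uninduced expression.

The channel may persist after washout, so follow the tag daily to 7 dpf. Otherwise, an acute effect could look developmental. Include untreated transgenics and treated non-transgenic siblings in the behavioural tests.

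If sharp timing proves more important than tissue restriction, use heat shock at 37 to 38°C for 30 to 60 minutes every 8 to 12 hours. I'd put mifepristone last, because it blocks glucocorticoid and progesterone receptors and could itself alter behaviour.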